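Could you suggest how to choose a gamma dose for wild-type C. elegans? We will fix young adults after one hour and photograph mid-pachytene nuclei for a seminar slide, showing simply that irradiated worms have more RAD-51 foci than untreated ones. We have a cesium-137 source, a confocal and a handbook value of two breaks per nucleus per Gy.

That value was derived from other material, and secondhand conversions skew estimates toward wherever they were made. Allergen tests corrected against concentrated references, for example, can understate traces of egg in cookies.

Here, break yields can overpredict induced foci threefold, for unknown reasons, leaving about 0.7 per Gy. Labs report mixed results, so anyone needing a particular count should check it directly.

You, however, need only "more". At 20 Gy the handbook predicts 40 breaks, and even the lower rate adds about 14 foci to a natural background of roughly five. Your slide makes its point either way. Use the ordinary calculation to aim for a few dozen breaks, give 20 Gy, and photograph the two groups with the same settings.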